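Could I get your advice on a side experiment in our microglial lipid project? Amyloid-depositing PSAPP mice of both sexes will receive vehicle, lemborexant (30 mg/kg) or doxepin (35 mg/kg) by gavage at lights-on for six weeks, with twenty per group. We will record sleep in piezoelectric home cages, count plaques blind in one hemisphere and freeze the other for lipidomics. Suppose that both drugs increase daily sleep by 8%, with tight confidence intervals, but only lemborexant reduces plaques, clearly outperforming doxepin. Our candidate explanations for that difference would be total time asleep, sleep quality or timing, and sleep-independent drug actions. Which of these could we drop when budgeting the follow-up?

It helps to begin with what the cage actually measures. A piezoelectric floor senses movement and breathing, and software calls the mouse asleep when it lies still and breathes regularly. In an untreated mouse, that is a good stand-in for sleep. To eliminate total sleep time, however, you need it to be equally good under both drugs.

So consider how two matching 8% increases could appear if the real increases differed. Chance is an unlikely culprit, because your intervals are tight. A sex difference could hide within the averages, but with similarly composed groups it would not undo the overall comparison. Gavage disturbs sleep, but the vehicle mice receive it too. On the plaque side, blind counting makes observer bias a poor explanation for the contrast.

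The drugs themselves are harder to dismiss. Lemborexant blocks orexin receptors, whereas doxepin at this dose can block histamine, muscarinic and adrenergic receptors and alter monoamine uptake. A mouse given doxepin might lie sedated but awake, breathing evenly, and be scored as sleeping. Lemborexant could have its own, different scoring error. If a mouse normally sleeps about twelve hours, 8% is roughly an hour, so just thirty minutes of misread stillness would account for half the effect. Tight intervals cannot protect you here, because a consistent error is measured just as precisely as a real change.

Lemborexant could therefore have added more true sleep. Daily totals also say nothing about when sleep occurred or how deep it was, and nothing in this design separates sleep from direct drug effects on microglia or amyloid handling.

Keep all three explanations in the budget. Include EEG and muscle recordings alongside the piezo signal in a subset of each group, under the same dosing, to measure true duration as well as quality and timing. Unequal scoring of quiet wakefulness is a risk, not an established fault, but I am confident that matching piezo totals alone cannot justify dropping total sleep time.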